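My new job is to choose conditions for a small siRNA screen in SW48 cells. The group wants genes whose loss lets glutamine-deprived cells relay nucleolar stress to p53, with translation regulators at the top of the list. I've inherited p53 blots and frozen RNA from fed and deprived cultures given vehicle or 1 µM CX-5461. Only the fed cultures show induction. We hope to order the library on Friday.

Before choosing genes, I need to know whether there is a broken relay to repair. Without glutamine, 1 µM may never deplete pre-rRNA. Cells in that state also go on synthesising uL5 and uL18, so the flat blot is poor grounds for buying a translation library.

First I'll run the frozen RNA through RT-qPCR for the 5′ external transcribed spacer, comparing each treated sample with vehicle from the same medium. Then I'll precondition fresh cells for 16 hours with or without 4 mM glutamine and give vehicle, 1, 2.5, 5 or 10 µM for eight hours, reading pre-rRNA and p53 together. The top dose can restore both responses, although support is limited and I must verify it in our cells.

If both return, I'll take the lowest effective dose and suggest refocusing the screen on low-dose resistance, whose cause is unknown. I'd also check γH2AX and dependence on uL5/uL18, since this drug hits topoisomerase II. If neither moves, I still lack an effective treatment. Only falling pre-rRNA with unchanged p53 would justify the downstream screen. The order can wait for that answer.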